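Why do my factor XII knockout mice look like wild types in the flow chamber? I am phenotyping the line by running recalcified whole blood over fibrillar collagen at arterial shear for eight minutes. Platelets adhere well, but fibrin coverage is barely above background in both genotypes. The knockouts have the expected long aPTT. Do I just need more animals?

Your wild types first need to make enough fibrin for a loss to show. Add a downstream collagen spot overlaid with about 500 pM tissue factor (TF) as your main readout. Although TF seems certain to bypass factor XII, fibrin on immobilised TF can still partly depend on it. Titrate until wild-type fibrin builds mainly during minutes four to eight, then compare wild-type minus knockout coverage on each surface. The limited evidence is human and labs disagree, so first check that corn trypsin inhibitor lowers wild-type fibrin on your TF spots.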